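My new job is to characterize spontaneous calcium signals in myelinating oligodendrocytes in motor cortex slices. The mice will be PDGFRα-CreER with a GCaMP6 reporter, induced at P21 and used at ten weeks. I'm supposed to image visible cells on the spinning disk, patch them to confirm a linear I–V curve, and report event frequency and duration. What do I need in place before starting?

I need evidence of sheaths, which a linear curve won't supply. There is an NG2-lineage GCaMP3 line in which barrel cortex cells picked by their live signal are linear and CC1+/NG2−, yet lack myelin basic protein (MBP) even at three months. My driver, sensor, region and induction differ, so for me that is a reason to check.

I'll stain matched spare sections for GFP, CC1 and MBP first, looking for labeled cells attached to sheaths. Then I'll fill imaged cells with 5 mM biocytin and stain for MBP, CC1 and NG2. That adds about a week. A blank cell tells me nothing unless myelin stains equally deep in the slice.

If sheath-bearing labeled cells abound in sections but never turn up among my fills, I'll try targeting with a second reporter verified to stay bright in them. If they're rare, I'll try an independent label.

Only movies from cells with MBP+ sheaths will go into the myelinating dataset. I'll log the other linear cells as putative differentiating oligodendrocytes, picked by live GCaMP6 signal.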